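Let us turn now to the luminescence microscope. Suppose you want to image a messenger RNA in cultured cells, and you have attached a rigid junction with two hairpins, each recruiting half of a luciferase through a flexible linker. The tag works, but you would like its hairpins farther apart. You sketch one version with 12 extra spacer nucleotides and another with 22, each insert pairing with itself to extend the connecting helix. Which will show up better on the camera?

A quick calculation picks the wrong tag, because 12 times 33 degrees looks like roughly a full turn. That twist belongs to a base pair, and these inserts provide both strands. Halve first, then multiply. Twelve nucleotides make six pairs and about 200 degrees, so expect nearly dark cells, whatever slack the linkers offer. Twenty-two make eleven pairs and about 360 degrees, so expect light, weakened by distance. This picture comes from a single scaffold family, so count the pairs in your own fold and image neighboring lengths to find the real rebound.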